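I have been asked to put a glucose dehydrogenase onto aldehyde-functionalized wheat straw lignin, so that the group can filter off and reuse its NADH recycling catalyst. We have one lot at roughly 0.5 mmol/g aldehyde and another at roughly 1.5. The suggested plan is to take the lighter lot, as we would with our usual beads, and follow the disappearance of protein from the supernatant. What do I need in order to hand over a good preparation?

Above all, I need the activity of the washed solid, and I mustn't assume the lighter lot is gentler. A lysine dehydrogenase on aldehyde-functionalized birch lignin keeps far less activity when the aldehydes are sparse, although nearly all of it binds at either density. A supernatant assay misses that entirely. Unfolding on bare hydrophobic lignin is one possible reason. My enzyme and lignin are different, so I'll compare the lots directly, using equal enzyme loads.

First I'll assay the enzyme stock, so I know how many units I am offering.

Then I'll shake 0.5 g of each lot with 5 mL enzyme (0.5 mg/mL in 100 mM sodium carbonate, pH 10) for 3 h at 25 °C. I'll filter, reduce for 1 h with 5 mL sodium borohydride at 1 mg/mL, and wash.

Alongside these I'll run a portion reduced before it meets the enzyme. Lignin can adsorb most of an enzyme reversibly with its aldehydes quenched, so uptake alone won't let me call anything covalent.

I also want a coated sample, since polyethyleneimine raises activity two- to threefold for the lysine enzyme and helps a transaminase too. I'll give 0.5 g of the dense lot 16 h in 5 mL branched 60 kDa polyethyleneimine (10 mg/mL in 100 mM bicarbonate, pH 10), then filter, reduce as before and wash. It gets 5 mL enzyme at 0.5 mg/mL in 10 mM phosphate, pH 8, for 1 h at 25 °C, which binds the protein reversibly.

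Finally I'll assay weighed portions of each washed solid with glucose and NAD+, and divide the total units on the solid by the units offered. Some enzymes remain almost inactive even with the coating, in which case our usual beads are the better home for this one. I expect the coated dense lot to come first, and I'll hand that over unless another solid beats it in the assay.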